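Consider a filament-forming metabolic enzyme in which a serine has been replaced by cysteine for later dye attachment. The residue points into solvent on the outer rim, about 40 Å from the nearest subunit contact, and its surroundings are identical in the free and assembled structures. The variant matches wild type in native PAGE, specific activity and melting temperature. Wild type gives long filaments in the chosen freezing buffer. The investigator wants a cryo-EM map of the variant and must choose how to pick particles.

Filament images arise when subunits stack through repeated contacts that persist in thin ice. A substitution at those contacts, especially one that lowers thermal stability, can leave mostly free subunits even when gels and activity look normal. That situation calls for single-particle picking first. Here the residue is remote from every contact and does not move on assembly, so there is no such warning. Proceed as for wild type. Confirm filaments during routine screening, trace them, extract overlapping segments and refine, starting from the known helical parameters.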